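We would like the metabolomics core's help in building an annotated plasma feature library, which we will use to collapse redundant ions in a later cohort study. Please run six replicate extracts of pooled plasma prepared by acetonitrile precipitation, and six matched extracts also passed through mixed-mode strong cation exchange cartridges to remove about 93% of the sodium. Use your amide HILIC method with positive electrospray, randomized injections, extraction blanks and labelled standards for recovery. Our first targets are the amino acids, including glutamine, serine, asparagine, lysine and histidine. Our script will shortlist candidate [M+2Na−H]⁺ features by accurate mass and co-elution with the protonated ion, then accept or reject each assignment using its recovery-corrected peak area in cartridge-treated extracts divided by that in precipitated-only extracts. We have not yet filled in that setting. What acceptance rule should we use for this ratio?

If this ion needs two sodiums and only 7% of the sodium remains, it is tempting to expect a ratio near 0.005. But the adduct forms from whatever sodium is in the droplet as that amino acid elutes, and I can't get that concentration from the amount in the vial. On an amide column, plasma sodium is retained and emerges as its own band. An amino acid eluting outside that band may draw mostly on sodium from solvents, glass and the column, so a real adduct could give a ratio near one.

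Inside the band, I see a different risk. Concentrated salt suppresses ionization and can divert analyte into larger clusters. Removing most of it may relieve both effects while leaving plenty to make the doubly sodiated ion, whose area could then hold steady or even rise. Conversely, an unrelated feature could fall sharply just because the cartridge removed its parent compound. I would therefore expect true and false assignments to overlap.

Losses of the amino acids themselves worry me less, although they bind to cation exchangers, because labelled standards added before extraction should track those. The correction brings its own difficulty, though. If you divide by the standard's protonated area, you fold in changes in suppression and in the balance between ion forms. If you divide by its doubly sodiated area, the sodium effect cancels and a true assignment gives about one. Randomization and blanks deal with drift and contamination, and six replicates give precision, but none makes the ratio specific.

That cancellation does suggest a better test. A carbon-13 or nitrogen-15 labelled amino acid co-elutes with its natural counterpart and meets the same sodium, so both should divide between ion forms in the same proportions, whatever the cartridge does.

I am confident that no general cutoff is defensible, so I would turn that setting off and keep the ratio as a descriptive value. Accept a candidate when it lies 43.9639 above the protonated ion within your mass tolerance, the matching labelled adduct appears with the same peak shape, and the adduct to protonated ratios agree between labelled and natural forms within replicate error in both preparations. Leave candidates without a matching standard as provisional, and don't collapse them in the cohort yet.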